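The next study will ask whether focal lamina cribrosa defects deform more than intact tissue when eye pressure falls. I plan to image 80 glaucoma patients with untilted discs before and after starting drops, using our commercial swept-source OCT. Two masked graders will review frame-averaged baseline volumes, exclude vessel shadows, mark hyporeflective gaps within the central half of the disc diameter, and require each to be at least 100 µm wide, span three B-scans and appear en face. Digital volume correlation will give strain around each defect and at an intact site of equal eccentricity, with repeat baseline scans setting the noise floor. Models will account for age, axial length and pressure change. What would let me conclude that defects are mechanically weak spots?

I need higher strain around defects than at matched sites, beyond repeat-scan noise and growing with the pressure fall. Comparing within eyes handles most differences between patients, matching eccentricity removes the radial gradient, and excluding tilted discs limits oblique-viewing artefacts. Speckle is unlikely to pass the size and en face rules. Correlation will be poor inside a dark gap, but I am measuring the surrounding tissue and have a noise estimate there.

What bothers me more is what else a dark gap could be. The central half of the disc is where the central retinal artery and vein cross the lamina. Their lumens can be hyporeflective, exceed 100 µm, span three B-scans and appear en face. Excluding shadows removes the dark columns beneath surface vessels, but may leave a vessel running through the plate itself. Both graders could agree perfectly on the wrong structure, particularly as true focal defects tend to lie more peripherally.

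That mistake could produce my predicted result. When pressure falls, the vein may change calibre and move the adjacent tissue. This would be real displacement, exceeding baseline noise and scaling with pressure change, and the intact comparison site would have nothing like it. None of my covariates would remove it. I do not know what fraction of candidates are vascular, but even a minority could matter.

Before any strain is calculated, I will have the graders trace every candidate through the volume against registered OCT angiography and exclude those continuous with a vessel, keeping comparison sites equally clear of the trunks. Absent flow alone will not qualify a gap, since deep signal is unreliable. If the excess strain persists around nonvascular defects, I can conclude that they are sites of concentrated deformation, consistent with weakness, although local stress remains unmeasured.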